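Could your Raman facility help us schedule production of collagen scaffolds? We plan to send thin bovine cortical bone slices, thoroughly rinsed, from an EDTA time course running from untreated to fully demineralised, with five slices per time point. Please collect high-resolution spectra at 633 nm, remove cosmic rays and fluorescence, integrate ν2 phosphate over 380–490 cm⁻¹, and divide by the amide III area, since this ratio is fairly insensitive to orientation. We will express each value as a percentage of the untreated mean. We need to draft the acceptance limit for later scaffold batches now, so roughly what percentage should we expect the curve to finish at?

The simple expectation is that the ratio falls to zero when the phosphate is gone. That requires everything integrated between 380 and 490 cm⁻¹ to belong to mineral. Residual EDTA could contribute bands, but thorough rinsing makes that a small concern. A mineralised core could escape a surface measurement, although thin slices taken to completion should not retain one. Orientation is already reasonably handled by the chosen ratio.

Collagen, however, supplies more than the reference band. It also has weak, broad skeletal deformation bands in the low wavenumber region, overlapping the phosphate window. In untreated bone these are hidden beneath the mineral signal. After demineralisation they remain, and a fixed integration still counts them as phosphate. High resolution does not help when the whole window is summed, and fluorescence subtraction does not remove true Raman bands. The chosen baseline will instead influence how much of their area is retained.

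The endpoint is thus one collagen area divided by another, which should give a stable positive value. Its size can only be estimated roughly. In intact bone, the ν2 and amide III areas are of the same order. If collagen's area in the window is a tenth or two of its amide III area, the normalised floor would be around 10 to 20 percent. Five slices per time point will define that floor more precisely without reducing it.

For scheduling, expect a plateau at very roughly 15 percent of the untreated mean. A floor above zero is likely, but the number is tentative, and a limit such as 5 percent could reject fully demineralised scaffolds. Draft acceptance as agreement, within measured scatter, with a fully demineralised reference processed identically. Confirm that reference by calcium analysis before fixing the numerical limit.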